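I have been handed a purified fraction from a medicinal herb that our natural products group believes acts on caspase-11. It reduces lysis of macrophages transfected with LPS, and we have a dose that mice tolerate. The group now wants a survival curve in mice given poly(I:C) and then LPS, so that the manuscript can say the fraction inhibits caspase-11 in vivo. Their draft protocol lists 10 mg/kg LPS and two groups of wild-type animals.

What else could save these mice? Blocking TLR4 could. Poly(I:C) induces caspase-11 without that receptor, but death at moderate LPS doses can still require both. I need a challenge that remains lethal without TLR4.

1. I will prime with 10 mg/kg poly(I:C) intraperitoneally and give ultrapure *E. coli* O111:B4 LPS by that route seven hours later. The diluent will be PBS, since the insulin in Opti-MEM makes tiny LPS doses lethal through hypoglycemic shock requiring TLR4 and complement.

2. The pilot matters most. Using our LPS lot, I will try doses around 25 mg/kg in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice. That figure rests on small groups from one colony, so ours may differ. I will take the lowest dose that reliably brings *Tlr4*−/− mice to humane endpoints, provided *Casp11*−/− mice keep an advantage. Lowering it to save more knockouts could let a TLR4 blocker pass. If no dose meets both conditions, survival cannot answer our question here.

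3. I will monitor beyond 48 hours. Wild-type mice succumb in about a day, but those lacking TLR4 can take two, and I could mistake that delay for rescue.

4. I should expect only about a quarter of the caspase-11 knockouts to live, and a selective fraction to do no better. Detecting 25% versus zero survival with 80% power takes roughly 25–30 mice per group, so I will size a log-rank comparison from pilot survival times and also record body temperature.

5. I will compare fraction with vehicle in both *Tlr4*−/− and wild-type mice, adding an inactive analog if the chemists have one. Protection without TLR4 is the deciding check, because the receptor still hastens death at this dose.

Even then, the fraction could act downstream, perhaps on gasdermin D. I will ask for binding or enzyme assays before we name its target.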